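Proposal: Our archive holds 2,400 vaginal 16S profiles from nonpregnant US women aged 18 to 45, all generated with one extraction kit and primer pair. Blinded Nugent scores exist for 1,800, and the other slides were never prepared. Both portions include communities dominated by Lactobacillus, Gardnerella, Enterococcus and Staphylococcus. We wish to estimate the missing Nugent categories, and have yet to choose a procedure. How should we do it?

Review: Differences in laboratory protocol would be the usual objection, but both portions share a kit and primers. My concern is that a single translation must cover specimens both inside and outside a scale's intended range. Rules that succeed inside can be biased outside, and good overall agreement hides this when the exceptions are rare.

Turning taxa into morphotype points should generally work for your Lactobacillus and Gardnerella samples. It would place the Enterococcus and Staphylococcus samples at 4–6, inflating the intermediate category with values that no microscopist supplied.

Those two communities most often receive 0–3. The explanation is unknown, so do not build in any rule that few Lactobacillus reads must mean a higher score.

Let the 1,800 scored samples supply the estimates. Match taxon names to VALENCIA, assign each profile to the centroid with the highest Yue–Clayton similarity, and inspect weak or nearly tied matches. Tabulate observed categories by subtype, leaving IV-C0 through IV-C4 unpooled. Draw the missing categories from the matching subtype's distribution, and flag any estimate that rests on only a handful of women.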